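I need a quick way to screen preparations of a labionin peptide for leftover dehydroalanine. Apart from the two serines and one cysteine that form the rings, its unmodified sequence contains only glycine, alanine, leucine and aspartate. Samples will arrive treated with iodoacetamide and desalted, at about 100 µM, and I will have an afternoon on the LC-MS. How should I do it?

Free cysteine could complicate thiol labelling by forming disulfides, but any will already be capped. I would still be reading reactivity as evidence of an unfinished ring, and a finished ring can itself make a sluggish group reactive by straining it. Labionin can do this to an adjacent in-ring dehydrobutyrine, probably through distortion, so mild thiol treatment labels most of a properly cyclized peptide. That would make good preparations look bad.

But it requires dehydrobutyrine, which comes from threonine, and this sequence has none. Once labionin has formed, no dehydro residue remains to accept a thiol, so the ordinary test applies. I'll dilute to 10 µM in 20 mM Tris, pH 8.0, incubate with 10 mM β-mercaptoethanol at 37 °C, and read a +78.01 Da adduct as leftover dehydroalanine.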